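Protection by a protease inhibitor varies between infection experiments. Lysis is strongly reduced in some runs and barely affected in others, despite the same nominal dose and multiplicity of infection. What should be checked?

Check the actual inoculum and its growth state first. The same nominal MOI can deliver quite different amounts of viable bacteria and toxin, and a strong challenge can overwhelm partial protection. Plot protection against vehicle lysis for your existing runs. If failures coincide with the greatest lysis, suspect the challenge, and if they follow stock age, suspect the inhibitor.

- Standardise subculture time and harvest density, wash the bacteria consistently, and plate every inoculum for counts.
- Use single-use inhibitor aliquots, fix pretreatment at 30 to 60 minutes, and replenish after washes. Dilute just before use, since some inhibitors, notably PMSF, decay quickly in water.
- Keep confluence, passage range and serum lot consistent, and count a spare well to calculate MOI.
- Synchronise infection and sampling, because an inhibitor that only delays lysis can look excellent at one time and useless an hour later.

Next, compare fresh and current inhibitor at your usual MOI and threefold either side, sampling at three times. Include inhibitor-only and detergent lysis controls, and measure cleavage of a known substrate if possible. If the protease is blocked but cells still lyse at higher MOI, another death route is probably taking over. Work where vehicle lysis is about 40 to 60%, and report that dependence.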